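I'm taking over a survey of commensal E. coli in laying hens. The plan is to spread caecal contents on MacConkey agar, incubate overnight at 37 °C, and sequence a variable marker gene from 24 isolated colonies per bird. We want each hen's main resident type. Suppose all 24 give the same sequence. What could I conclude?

There is an entry requirement between the sample and the data. If some kinds meet such a requirement more readily than others, they will be overcounted however many I examine. Evolutionary geneticists meet this in numerical form: excluding very common variants can hide harmful mutations that rose alongside beneficial ones, inflating estimates of adaptation.

My requirement is growing as an isolated colony. Should E. coli types differ in that respect, I'd understate diversity and might call a minor resident the main one.

I don't know that they do. But for Campylobacter from chicken caeca, dozens of identical picks show neither dominance nor the scarcity of other types, even among those growing on the plate. For now, I could claim only one type detected among 24 colonies.

To settle it, I'll deep-sequence the marker from a frozen portion of the sample and from a sweep of all plate growth. For any missed type with read share p, I'll calculate (1 − p)^24. A tiny value would indicate systematic disagreement, and I'd base abundance on the direct reads.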